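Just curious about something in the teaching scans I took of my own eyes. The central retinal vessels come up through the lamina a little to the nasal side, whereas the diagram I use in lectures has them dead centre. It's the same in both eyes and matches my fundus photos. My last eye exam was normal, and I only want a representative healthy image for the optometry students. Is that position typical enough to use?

Yes, use it. The central retinal vessel trunk usually passes through the lamina a little nasal to the centre, often slightly superior too, so your scans are more representative than the diagram. Textbook drawings tend to centre the vessels for simplicity.

For the slide, pick whichever eye shows the lamina more clearly and put the OCT section beside its fundus photo, with the scan line marked. Label the eye and the nasal and temporal sides, since students easily reverse them. It also helps to point out the dark vertical shadows beneath the vessels, which beginners can mistake for gaps in the lamina. The temporal side usually gives the cleaner view because fewer large vessels cross it.

You could keep the diagram alongside it to show how real anatomy differs from a schematic. Students will meet nasal displacement of the vessels as a sign associated with glaucoma, and your image makes the useful point that a somewhat nasal trunk is ordinary in healthy eyes. What matters clinically is change over time, together with the state of the rim and nerve fibre layer.

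Export it at true one-to-one scale if your software allows, because the usual vertical stretch makes a normal cup look deeper than it is, and remove your name and date of birth before sharing the slides.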